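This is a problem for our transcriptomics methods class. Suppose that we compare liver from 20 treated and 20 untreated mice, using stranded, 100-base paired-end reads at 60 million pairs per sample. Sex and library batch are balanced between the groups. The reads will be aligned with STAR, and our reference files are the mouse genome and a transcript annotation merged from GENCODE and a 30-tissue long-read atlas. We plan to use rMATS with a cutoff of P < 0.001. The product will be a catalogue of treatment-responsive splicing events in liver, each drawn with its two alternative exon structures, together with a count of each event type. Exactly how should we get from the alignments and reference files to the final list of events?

Can I simply keep every rMATS row with P < 0.001? The balanced design and replication support the comparison, but the catalogue also claims that both drawn structures exist in liver.

Could the annotation undermine that claim? rMATS builds events partly from annotated transcripts, and mine come from 30 tissues. For a skipped exon, it pools reads from the two inclusion junctions. A treatment-responsive alternative first exon could therefore supply one junction while the atlas supplies the other, giving a significant cassette exon that liver never makes.

Would depth or a stricter P value prevent this? No, because the change is real and only its structure is wrong. Junction-only counting still pools the junctions. Should I drop the atlas, then? That would lose real isoforms, and GENCODE also contains non-liver structures.

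So what will I do? I will run rMATS on the STAR alignments with the merged annotation, paired-end mode, the correct strandedness and a read length of 100, using junction-only results. Among events with P < 0.001, I will check every junction of both forms separately in STAR's junction tables, requiring five unique reads in at least five mice of either group. Each form may qualify in a different group, which preserves complete switches.

Are junctions always enough? Retained introns also need coverage across both boundaries and through the intron. Mutually exclusive exons need few or no reads joining them to each other. I will reclassify or set aside failures, then merge rows describing the same splicing choice before drawing and counting, reporting FDR alongside P.

What do I expect? I am fairly confident that the list will shrink and the type counts will shift, though I cannot say how much. Because my read threshold is a judgement, I will check that the proportions survive halving and doubling it.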